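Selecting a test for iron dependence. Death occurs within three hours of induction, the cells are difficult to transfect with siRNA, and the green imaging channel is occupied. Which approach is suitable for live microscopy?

Use a fast, membrane-permeable iron chelator and follow death with a far-red dye. I'd start with 2,2'-bipyridyl at 100 µM, added 30 to 60 minutes before induction and kept present, with a pilot range of 30 to 300 µM. It needs no transfection and acts well within your window. Deferoxamine enters slowly by endocytosis, so it is better as a second chelator, at 100 µM with six hours to overnight pretreatment. With an acute trigger such as light-driven GPX4 degradation, even hours of deferoxamine may leave the triggered cells unprotected. This varies between systems, so check it alongside bipyridyl in yours.

Include DRAQ7 at about 1 to 3 µM and image it with phase contrast every five to ten minutes. Continue for at least six hours to distinguish delayed death from sustained protection. Propidium iodide works if you only have a red channel.

Compare induction alone, induction with chelator, chelator alone and untreated cells. If deferoxamine protects, test specificity by preloading it with equimolar ferric iron, which should abolish protection. Add a 1 µM ferrostatin-1 condition if you suspect ferroptosis, and check that chelation doesn't weaken the induction itself.

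FerroOrange can confirm that labile ferrous iron falls, ideally in parallel wells in serum-free buffer, but its signal alone doesn't show that death requires iron. The most convincing result is protection by two unrelated chelators that is lost with iron loading, but bipyridyl rescue supports iron dependence even if deferoxamine fails.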